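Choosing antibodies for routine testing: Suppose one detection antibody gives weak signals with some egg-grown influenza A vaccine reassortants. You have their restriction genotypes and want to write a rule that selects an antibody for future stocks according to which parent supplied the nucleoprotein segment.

1. Sequence all eight segments of the assayed passages and their parents. Nearly all such reassortants carry amino acid changes, which could alter binding.
2. Read the raw traces where the parents differ. Digests occasionally miss a second parental version, which appears as double peaks at several sites.
3. Test independently derived, sequence-verified clones, because subclones inherit the same mutations.
4. Adopt the rule if weak binding follows the segment and no shared mutation explains it. Otherwise, choose the antibody by testing each stock.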